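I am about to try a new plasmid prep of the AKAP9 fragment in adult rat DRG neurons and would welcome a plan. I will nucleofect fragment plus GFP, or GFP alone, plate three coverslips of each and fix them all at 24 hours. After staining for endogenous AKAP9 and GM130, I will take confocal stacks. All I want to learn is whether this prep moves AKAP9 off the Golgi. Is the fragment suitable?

Yes, it suits this job. The fragment becomes a problem when these neurons must stay alive for long recordings, because it reduces their long-term viability. Whether that comes from the fragment itself or from losing Golgi AKAP9 is unresolved. You are fixing everything at 24 hours and asking only where a protein sits, so you need no later survival under either explanation.

Give both groups equal total DNA and stain them together. Use an AKAP9 antibody that recognises a region outside the fragment, so that you measure the endogenous protein. Acquire every stack with the same settings, choosing intact GFP-positive neurons without looking at their AKAP9 channel.

Outline the Golgi from GM130, measure background-subtracted AKAP9 intensity inside that outline, and compare the two groups. A clear drop in the fragment group is the displacement you are looking for.

A knockout or an extended survival series would add nothing to this answer. Go ahead with the fragment and fix at 24 hours as planned.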